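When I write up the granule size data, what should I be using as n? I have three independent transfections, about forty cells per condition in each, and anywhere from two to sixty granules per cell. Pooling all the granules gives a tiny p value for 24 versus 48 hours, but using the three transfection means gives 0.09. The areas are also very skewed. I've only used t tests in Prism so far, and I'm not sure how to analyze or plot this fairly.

Use n = 3, your independent transfections. Granules within a cell or dish aren't independent, so the pooled p value is misleading.

- Log-transform the areas to handle the skew, average within each cell, then average the cells within each transfection.
- If each transfection supplied both time points, run a paired t test on those log means in Prism. Otherwise, use Welch's test.
- Make a SuperPlot, with cells as faint dots colored by transfection and the three means overlaid, joined if paired.
- Report the back-transformed fold change and 95% confidence interval, with cell and granule counts in the legend.

If p stays near 0.09, the difference is uncertain, which doesn't mean absent. If the claim matters, add a number of transfections fixed in advance, perhaps three more.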